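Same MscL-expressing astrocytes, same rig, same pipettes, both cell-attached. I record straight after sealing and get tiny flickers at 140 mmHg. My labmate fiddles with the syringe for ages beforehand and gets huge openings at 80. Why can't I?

The fiddling is probably doing the work. Fresh patches often give partial MscL responses, bursts of small flickers at high suction, which give way to full openings with repetition. The likely reason is that the cytoskeleton initially carries much of the load. Repeated suction probably peels the membrane off the cortex and draws in a larger dome, so less pressure gives more bilayer tension.

After sealing, ramp to about 150 mmHg, continuing through the flickers, then release and let the current recover. Try about ten cycles to start. Look for larger, cleaner openings that close sharply on release. Getting these at a lower threshold in the same patch would support this. Your flickers may be substates or native channels, so give cells without MscL the same treatment.

If nothing changes, check for a leak or misplaced stopcock between gauge and pipette, then have your labmate take over one of your seals. Once it works, agree on one conditioning routine and score partial and full responses separately, since your thresholds won't otherwise be comparable.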